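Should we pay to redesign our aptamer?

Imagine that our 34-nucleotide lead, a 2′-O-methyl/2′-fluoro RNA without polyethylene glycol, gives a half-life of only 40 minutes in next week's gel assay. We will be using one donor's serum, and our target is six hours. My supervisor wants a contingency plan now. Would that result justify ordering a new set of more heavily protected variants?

Not by itself. With this chemistry, changing the human serum can change the half-life more than tenfold, so the same lead could clear six hours in another sample.

Test your serum beside three or more others, all handled identically and not heat-inactivated. Run pegaptanib's unconjugated oligonucleotide in parallel to gauge how aggressive each is, without making it the standard to beat. Use duplicates at 37 °C, sample at 0, 15, 60 and 240 minutes and 24 hours, and estimate half-lives from intact bands on a denaturing gel. Give a lower bound when most survives.

If both molecules collapse only in your original serum, repeat with freshly drawn samples, including that donor's if you can. Should the fast decay disappear, suspect the old sample's preparation, storage or cleanliness, and postpone the order. Should it return, take it seriously and try keeping the panel, with separate results for each serum, as you compare variants.

If your lead misses the target across the sera while the reference holds up, go ahead with the redesign.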